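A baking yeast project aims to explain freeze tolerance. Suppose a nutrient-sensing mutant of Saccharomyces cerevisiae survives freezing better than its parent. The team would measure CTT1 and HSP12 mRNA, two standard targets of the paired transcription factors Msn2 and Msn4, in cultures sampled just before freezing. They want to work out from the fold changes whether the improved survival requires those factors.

Start with what each number contains. An mRNA fold change compares one gene's abundance, averaged over cells, at one moment. Survival can draw on other genes, other moments and basal activity, so a fold change of 1 cannot exclude a requirement.

The two do come apart in C. elegans daf-10(m79) at 20°C, where most of the extra lifespan needs the factor DAF-16 although its reporters, sod-3 and mtl-1, do not rise in whole young adults. That proves nothing about yeast, but a similar gap would make the team discard Msn2 and Msn4 wrongly.

To isolate the requirement, let the parent's surviving fraction be S. The mutation multiplies it by a, giving aS. Deleting both MSN2 and MSN4 gives dS, and adding the mutation to that background gives bdS. Then:

a = mutant / parent

b = triple mutant / double deletion

The deletions' own cost, d, cancels. If b equals a, the benefit is independent of the factors. If b lies between 1 and a, it partly needs them, and if b equals 1, it wholly does. Build the deletion strains, freeze all four together and decide from a and b.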